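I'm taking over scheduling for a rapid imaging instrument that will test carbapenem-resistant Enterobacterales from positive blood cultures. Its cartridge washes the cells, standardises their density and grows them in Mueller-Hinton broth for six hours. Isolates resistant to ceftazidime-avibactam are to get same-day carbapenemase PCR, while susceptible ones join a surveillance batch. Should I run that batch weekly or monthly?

Antibiotic carried over from the patient's blood is the familiar objection, but the wash deals with it.

Either interval assumes that cells which fail to grow in the cartridge have nothing urgent to disclose. But a defence that relies on a nutrient can be present and still fail where that nutrient is scarce.

Metallo-β-lactamases rely on zinc. In conventional testing, microdilution included, some active producers read susceptible to ceftazidime-avibactam, apparently because the media contain so little. I don't know that this instrument shares the fault, but its broth gives me reason to suspect it. If so, an NDM producer could wait weeks for PCR while its patient was treated on a doubtful result.

Neither interval will do, because a susceptible call doesn't rule these enzymes out. I'll schedule same-day PCR or lateral flow testing for NDM, VIM and IMP on every carbapenem-resistant isolate, aiming to report before ceftazidime-avibactam begins. Any susceptible carrier triggers a call to the treating team. Monthly, I'll tally how many carriers the instrument called susceptible, since other collections can't give me our rate. I'll also reserve a four-hour incubation and an overnight plate for EDTA-modified carbapenem inactivation on each mismatch, so that I don't mistake a broken gene for a zinc problem.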